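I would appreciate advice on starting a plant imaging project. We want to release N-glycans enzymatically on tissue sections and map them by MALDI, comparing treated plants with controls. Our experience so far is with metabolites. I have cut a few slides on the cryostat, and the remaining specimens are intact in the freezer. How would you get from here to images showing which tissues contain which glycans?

Start with the intact specimens, and make formalin-fixed paraffin blocks. Their earlier freezing is acceptable. Expect few or no glycans from the slides you have cut, possibly because proteins that are not crosslinked rinse off or their glycans stay out of the enzyme's reach.

Give the tissue 24 hours in 10% formalin, rinse it, and take it through ethanol and xylene into wax. Place 7 µm treated and control sections together on an indium tin oxide slide. Heat, dewax and rehydrate them, then steam for half an hour in citraconic buffer at about pH 3. Dry them without rinsing, as PNGase H+ works best around pH 2.6. Spray it at roughly 100 U/mL, incubate humidified for two hours at 37°C, add CHCA and image in positive mode.

Experience elsewhere is mixed and the evidence is sparse, so first check one section for xylosylated and core-fucosylated glycans confined to the tissue. Fixing your existing slides might work, but trust that only after testing it beside a paraffin control.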